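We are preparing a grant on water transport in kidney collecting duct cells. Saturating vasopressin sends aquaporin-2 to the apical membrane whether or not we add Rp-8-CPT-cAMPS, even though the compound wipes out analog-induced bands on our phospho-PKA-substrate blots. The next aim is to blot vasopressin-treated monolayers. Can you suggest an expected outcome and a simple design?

Your vasopressin dose is saturating, so trafficking may have PKA activity to spare. Bulk phosphorylation covers many more targets and need not enjoy that cushion. Propose a partial fall in vasopressin-evoked bands despite preserved aquaporin delivery.

Match vasopressin and analog for phosphorylation, and test both with and without antagonist. Subtract each condition's baseline, divide the inhibited increase by the control increase, and take one minus that ratio as inhibition. Titrate vasopressin separately for trafficking and phosphorylation to check their reserves, since this prediction rests on scant evidence from vascular cells.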